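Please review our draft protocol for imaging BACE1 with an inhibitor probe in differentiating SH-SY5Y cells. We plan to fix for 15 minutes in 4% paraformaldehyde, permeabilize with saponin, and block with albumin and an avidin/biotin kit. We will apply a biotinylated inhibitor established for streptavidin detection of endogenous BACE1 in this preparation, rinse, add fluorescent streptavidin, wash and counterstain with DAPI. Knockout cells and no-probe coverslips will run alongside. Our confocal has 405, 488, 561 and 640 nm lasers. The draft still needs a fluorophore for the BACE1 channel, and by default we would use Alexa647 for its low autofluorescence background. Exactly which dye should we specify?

I need a streptavidin conjugate that can reveal a probably modest endogenous signal alongside DAPI. Alexa Fluor 647 absorbs maximally near 650 nm and emits near 670 nm, so the 640 nm laser suits it and separation from DAPI is easy. Autofluorescence from the cells and aldehyde fixation is generally stronger in the blue and green, which supports the default.

Could the dye interfere with inhibitor binding? I would worry about a bulky, charged fluorophore attached directly to a small inhibitor, especially if it had to enter live cells. Here the biotinylated inhibitor binds first, and the dye arrives afterward on streptavidin in fixed, permeabilized cells. That detection method is already established in this preparation, which also answers my concerns about the active site surviving fixation and streptavidin reaching it after saponin treatment.

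BACE1 resides partly in acidic compartments, but their pH gradients are gone after fixation and permeabilization, and this dye is largely insensitive to pH anyway. Endogenous mitochondrial biotin could produce convincing puncta with any fluorophore. The avidin/biotin block addresses that, and the no-probe coverslips will reveal any remainder, along with nonspecific sticking of the conjugate. Knockout cells cover inhibitor binding to other targets, such as BACE2 or cathepsin D.

That leaves bleaching and detector sensitivity. Some detectors are less efficient in the far red, but Alexa Fluor 647 is bright and stable enough for routine confocal stacks, and nothing here calls for prolonged illumination. I have no reason to accept more autofluorescence by moving to the 488 or 561 nm line.

I see little dye-related risk and no need for extra controls. I would specify streptavidin conjugated to Alexa Fluor 647, excited at 640 nm with emission collected at roughly 655 to 720 nm, and run the protocol as drafted.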